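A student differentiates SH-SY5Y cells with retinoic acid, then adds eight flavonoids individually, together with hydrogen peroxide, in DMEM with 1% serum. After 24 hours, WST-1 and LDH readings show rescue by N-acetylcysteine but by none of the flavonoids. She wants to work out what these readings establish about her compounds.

The usual inference, that a working control makes negatives trustworthy, assumes medium affects all protectants equally. Write observed rescue as R = compound effect + compound-by-medium interaction. With one medium, R = 0 cannot separate these terms. N-acetylcysteine cannot help, because it works even where DMEM hides other protection.

A second medium is therefore needed. Move parallel cultures into serum-free Neurobasal-A with 0.4% antioxidant-free B27 a day early, match injury by titrating peroxide, and repeat the co-treatment. Test whether R(Neurobasal) − R(DMEM) differs from zero. Evidence for masking is narrow, so each flavonoid needs this check.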